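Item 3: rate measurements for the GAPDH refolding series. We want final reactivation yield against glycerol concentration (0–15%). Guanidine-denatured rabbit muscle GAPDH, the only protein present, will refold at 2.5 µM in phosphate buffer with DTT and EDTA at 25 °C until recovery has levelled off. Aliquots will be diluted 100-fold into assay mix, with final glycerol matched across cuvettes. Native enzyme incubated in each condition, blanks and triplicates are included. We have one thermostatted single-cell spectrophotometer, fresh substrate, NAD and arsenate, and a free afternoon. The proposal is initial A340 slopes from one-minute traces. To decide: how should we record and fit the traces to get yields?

A 100-fold dilution of 2.5 µM GAPDH puts 25 nM in the cuvette. Taking a rough turnover of 50 to 100 per second per site, fully active enzyme would make 75 to 150 µM NADH per minute, or about 0.5 to 0.9 absorbance units. If the concentration refers to tetramers, the rate is four times higher. Signal is plentiful, but substrate depletion and NADH inhibition could bend the trace within the minute, including during the seconds lost to manual mixing.

That curvature would bias the yields. A straight line underestimates the fast native reference more than a slower, partly reactivated sample, inflating recovery and distorting its dependence on glycerol. Triplicates could agree closely and blanks stay flat throughout. Arsenate prevents the acyl phosphate product from accumulating, but it neither replenishes substrate nor removes NADH. Fitting only the first few recorded seconds would help, though it cannot recover what happened before recording began.

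Other concerns are smaller. Final glycerol is matched, so its direct effect on the assay is shared, and the incubated native samples account for its effect on folded enzyme. Further refolding in the cuvette should be slight because recovery has levelled off and dilution slows subunit association. Much greater dilution has its own risk, however: with no carrier protein, GAPDH held in a dilute intermediate tube may adsorb or dissociate. Any reduction in enzyme is best made by adding a smaller aliquot directly to the cuvette.

Start each reaction with enzyme in mix equilibrated at 25 °C, mix promptly, and record at least once per second for the minute. First run native enzyme at the planned amount and at half that amount. If the first 10 to 15 seconds are straight and the slope halves, keep the planned dilution; otherwise reduce the aliquot for all samples until both hold, keeping glycerol matched. Fit a line to that early window, subtract the blank, and report each yield as the refolded slope divided by its matching native slope.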